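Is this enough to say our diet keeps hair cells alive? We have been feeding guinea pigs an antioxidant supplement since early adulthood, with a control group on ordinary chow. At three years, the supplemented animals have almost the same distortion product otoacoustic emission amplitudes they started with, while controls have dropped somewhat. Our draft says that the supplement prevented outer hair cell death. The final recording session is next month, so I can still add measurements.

Count the hair cells in both groups before making that claim. Steady emissions can conceal extensive loss. Aging mice with good hearing may produce almost youthful signals with something like half to three quarters of the outer hair cells absent at the matching place. The reason is unsettled, and the size of the effect may differ in guinea pigs. Your controls' decline does not prove cell death either, since living cells can work poorly.

1. At the last session, add lower stimulus levels, which may uncover deficits that louder tones miss.
2. Keep the recorded cochleae, plus young ones of the same strain, because starting densities can differ. Include an intermediate age if you can.
3. Prepare whole mounts labeled with phalloidin and a hair cell marker such as myosin VI.
4. Image from apex to base, logging distance from the apex and locating every test frequency on a guinea pig map. This coverage matters greatly. Apical cells can disappear first, so an intact base cannot vouch for the low- and mid-frequency regions.
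5. Score inner and outer hair cells separately in 100 micrometer stretches, adding more where loss is patchy.
6. For each animal and place, compute percent survival as 100 × old density / mean young density. Then compare the diets.
7. Plot survival against amplitude change at each frequency. If they disagree, check the map and nearby fields, but keep low counts that prove sound. Scanning electron microscopy can show the condition of the remaining bundles.

If histology is impossible, there is no formula that will turn your amplitudes into cell numbers. Write instead: "Emissions were maintained in supplemented animals at the levels tested. Outer hair cells were not counted, and substantial loss remains possible." Avoid saying that function was preserved in a particular region, because readers will picture a healthy population there.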